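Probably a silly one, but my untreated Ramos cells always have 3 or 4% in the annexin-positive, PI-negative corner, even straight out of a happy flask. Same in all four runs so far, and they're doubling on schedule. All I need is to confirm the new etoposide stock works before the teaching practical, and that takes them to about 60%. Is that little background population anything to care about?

No, 3 or 4% is a normal background for Ramos. Even a thriving culture has a few cells dying at any moment, and Burkitt lines go into apoptosis quite readily. Pipetting and spinning can add a little too. With the same baseline across four runs, normal doubling and a rise to about 60% with etoposide, you've shown that the new stock works, and I wouldn't do another experiment on it.

For the practical, the main job is to keep that background low once students are handling the cells:

- Use the same dose, exposure time and seeding density as in your test runs. Split the cells a day or two beforehand and keep them below about a million per ml, since overgrown Ramos die quickly.
- Freeze the etoposide in single-use aliquots at -20°C, protected from light, and give the control cells the same amount of DMSO.
- Have students spin at about 300 g for five minutes and resuspend gently, because rough handling will inflate their untreated values.
- Label the binding buffer clearly. Annexin needs calcium, so topping up with ordinary PBS or anything containing EDTA can wipe out the signal.
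- Stain for about 15 minutes in the dark and read within an hour. If there will be a queue for the cytometer, stagger the staining.

Save your current files and gates as a backup for any group whose samples fail. That little population also makes a useful teaching point, as it shows why they need an untreated control.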